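Ingredients left together may keep reacting, however inhospitable their surroundings seem. Consider SpyCatcher and SpyTag, two protein partners that form a permanent bond. Boiling them in detergent ought to fix the amount joined, yet more can apparently form during storage, perhaps because SpyCatcher regains its shape. Coupling then looks too efficient.

Cold can be just as unreliable. In mouse blood awaiting centrifugation on ice, arginine can fall steeply while ornithine climbs, probably through the enzyme arginase. Both samples end up with less starting material than they had when supposedly stopped.

**Exercise**

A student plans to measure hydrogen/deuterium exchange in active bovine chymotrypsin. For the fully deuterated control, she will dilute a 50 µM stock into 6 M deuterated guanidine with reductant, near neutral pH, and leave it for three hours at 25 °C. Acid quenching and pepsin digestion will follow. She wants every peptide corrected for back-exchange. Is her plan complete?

**Solution**

The plan assumes instant inactivation before a lengthy hold. If inactivation lags, the reaction gets time to proceed. Guanidine stands in for boiling or chilling, and intact chymotrypsin is the starting material that could be used up.

Prolyl oligopeptidase can digest itself under these conditions even though it prefers short substrates, probably because active and unfolded molecules briefly coexist. That is grounds for testing chymotrypsin. If it behaves similarly, peptides containing phenylalanine, tyrosine, tryptophan or secondary targets such as leucine could disappear and go uncorrected.

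She cannot simply skip the wait, which allows deuteration. She should prepare controls with and without a tight-binding active-site inhibitor, added before guanidine. A 13-fold molar excess for 30 minutes at 25 °C is a first guess, to be checked by activity assay. The solvent-only tube is needed because covalent inhibition can conceal the catalytic peptide. She should compare both with the undeuterated reference, and use the inhibited control for any peptides that it rescues.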